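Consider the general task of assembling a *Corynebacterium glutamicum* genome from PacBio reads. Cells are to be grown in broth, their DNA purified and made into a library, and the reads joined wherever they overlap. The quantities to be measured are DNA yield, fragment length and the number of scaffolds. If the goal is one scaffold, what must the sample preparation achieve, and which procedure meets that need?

An assembler resolves a repeat when reads reach unique sequence on both sides. A read's genomic span cannot exceed its source fragment, and after library preparation subreads may average just a few kilobases. Extraction therefore sets the ceiling.

It follows that lysis must both release DNA and preserve it. Roughly speaking, mechanical disruption risks pieces below 10 kb, while some detergent treatments leave cells unopened.

Wall chemistry cannot finish the derivation, since it would exclude Zymolyase from a bacterium without yeast glucan. Nevertheless, the following procedure yields single-scaffold DNA from saturated LB cultures of BRC-JBEI 1.1.2, although the enzyme's part in it remains open.

Take the cells from 25 ml into 2 ml containing 30 units of Zymolyase 100T, SDS at 2% (w/v), Triton X-100 and Tween-80 at 2% (v/v) each, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Give them 30 minutes at 50°C and 3 hours at 37°C, then phenol-chloroform extract and precipitate with isopropanol.

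Adopt the whole procedure for that isolate, and begin with a pilot of it for any other.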